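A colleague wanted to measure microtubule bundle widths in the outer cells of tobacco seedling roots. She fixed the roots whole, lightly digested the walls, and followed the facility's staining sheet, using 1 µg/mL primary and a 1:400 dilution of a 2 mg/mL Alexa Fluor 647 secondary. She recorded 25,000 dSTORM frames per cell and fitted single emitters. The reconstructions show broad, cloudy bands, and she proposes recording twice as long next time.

Longer movies are unlikely to help, because her secondary works out to 5 µg/mL. The wall restricts TIRF, so the light must reach deeper, where it excites dye outside the focal plane. Some dye is also always on, and crowded bundles give overlapping spots that the fitter misplaces. Extra frames would contain the same errors.

The most useful change is roughly a hundredfold cut in secondary. She should leave the primary alone and stain fresh roots at 0.04 µg/mL (1:50,000), alongside 0.02, 0.1 and 0.4 µg/mL, for three hours at 37°C, then wash and postfix. Treating with 1 mg/mL sodium borohydride for 20 minutes before staining will lower autofluorescence.

Imaging just below the critical angle, she should keep the most precisely localized condition with unbroken filaments. Lingering haze calls for further dilution, while isolated blinks along fragmented lines suggest too little label or damage. Single microtubules should look about 50-60 nm wide.

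The expected optimum of 0.04-0.1 µg/mL rests on limited Arabidopsis evidence, and experience elsewhere is mixed, so she must verify it in tobacco.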